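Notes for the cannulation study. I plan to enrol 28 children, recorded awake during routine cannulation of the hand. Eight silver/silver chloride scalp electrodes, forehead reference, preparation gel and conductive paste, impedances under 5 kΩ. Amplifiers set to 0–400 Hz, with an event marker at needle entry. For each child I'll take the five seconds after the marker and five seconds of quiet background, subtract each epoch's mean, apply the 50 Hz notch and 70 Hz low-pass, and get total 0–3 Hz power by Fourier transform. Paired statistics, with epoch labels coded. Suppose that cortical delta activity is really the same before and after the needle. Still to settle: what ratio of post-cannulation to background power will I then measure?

Let's start with what goes into the ratio. If the electrodes saw only cortex, equal delta activity would give us about 1. But we are summing every slow voltage between scalp and forehead, comparing a quiet child with one who has just had a needle put in.

An awake child is likely to blink, screw up the eyes, look towards the hand or flinch. Blinks and eye movements put much of their power below 3 Hz and can reach roughly 100 µV or more at the forehead. Since that is our reference, they enter every channel. Head and lead movements add slow electrode shifts, and pain-related sweating adds drift over seconds, which our amplifiers pass because they record down to DC.

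Does the processing remove any of this? Subtracting the mean removes a constant offset but leaves ramps and transients. The notch and low-pass act far above our band. Low impedance helps with mains pickup but does nothing about the eye's real electrical field. Coding and pairing cannot help either, because the artefact consistently belongs to the needle epoch.

Now we can size it roughly. With background delta of 20 µV RMS, an independent artefact of just 20 µV RMS doubles the power, since (400 + 400)/400 is 2. At 60 µV RMS we get 10. Both are plausible during cannulation, even with some blinking in the background epoch.

So we should expect a ratio above 1, plausibly severalfold and very variable between children, with cortical delta unchanged. The exact value cannot be predicted. Before interpreting a rise as cortical, we need eye-movement channels, synchronised video, a reference away from the forehead, and detrending or a high-pass near 0.5 Hz. We should reject or correct contaminated epochs by the same rules in both conditions, and record grimacing and flinching without a needle to see what survives.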